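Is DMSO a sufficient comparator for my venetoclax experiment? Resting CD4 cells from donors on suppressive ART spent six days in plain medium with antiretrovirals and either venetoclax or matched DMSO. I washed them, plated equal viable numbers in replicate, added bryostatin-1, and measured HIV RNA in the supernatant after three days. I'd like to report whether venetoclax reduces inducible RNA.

Yes, it is. Extra arms are needed when a PKC agonist accompanies the killing agent during pretreatment, because the agonist can depress the response to a second stimulation and mask the agent's effect. Your cells stayed unstimulated until bryostatin-1 was added for the readout, so that cannot happen here.

For each donor, calculate 100 × (1 − venetoclax/DMSO) from median RNA values and run a rank test, checking that the DMSO wells are well above your quantification limit. Report all donors, and remember that reduced RNA alone doesn't demonstrate infected-cell death.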